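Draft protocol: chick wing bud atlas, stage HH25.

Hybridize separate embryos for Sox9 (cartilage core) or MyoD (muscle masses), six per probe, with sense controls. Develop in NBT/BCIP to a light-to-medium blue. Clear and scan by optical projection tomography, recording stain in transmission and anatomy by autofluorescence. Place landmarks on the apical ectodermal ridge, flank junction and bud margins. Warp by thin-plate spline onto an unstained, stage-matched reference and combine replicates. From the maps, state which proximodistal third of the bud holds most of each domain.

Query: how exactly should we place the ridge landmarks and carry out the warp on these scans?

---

The first thing I wonder is whether the stain hides the anatomy, since NBT/BCIP absorbs both excitation light and autofluorescence. Here development is light to medium, and both domains lie beneath the ectoderm, so the outline should survive. The precipitate can fade in clearing solvent and the tissue shrinks, but consistent handling and the warp should leave those effects small relative to a third of a bud.

The ridge is present at HH25, running along the distal rim between the dorsal and ventral faces. Its ends grade away, so points along it will be somewhat uncertain. That error runs mostly around the rim, and with six replicates and such a coarse readout I doubt it changes the answer. I'm fairly confident you can go ahead as planned.

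Use wings from the same side, or mirror them, and place landmarks in the autofluorescence volume with the stain channel hidden. Trace the ridge crest in sections cut across the rim, following the line of sharpest curvature where the thickening is faint. Continue along the margins to the anterior and posterior flank junctions. Mark both junctions and the distal tip, then space about four points evenly by arc length on each side of the tip. Add the dorsal and ventral flank junctions and matching points on both faces at a quarter, half and three quarters of bud length, since a three-dimensional spline needs points outside the ridge plane.

Align each scan to the reference by translation, rotation and scaling, fit the thin-plate spline, and resample the transmission reconstruction through that same transform. Subtract background, normalize each specimen's total signal within the bud, and average by probe. Finally, divide the reference into equal lengths from flank to tip and report each domain's share per third, naming the largest or a tie where replicates split.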